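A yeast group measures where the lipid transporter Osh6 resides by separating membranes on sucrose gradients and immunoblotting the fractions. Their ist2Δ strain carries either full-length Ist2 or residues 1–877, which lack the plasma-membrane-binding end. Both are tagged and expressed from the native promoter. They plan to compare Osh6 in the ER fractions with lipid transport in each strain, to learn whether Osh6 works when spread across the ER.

Start with what produces the signal. Below saturation, recruited Osh6 is roughly B = k × N × f, where N is total Ist2, f is the fraction properly distributed and able to bind, and k reflects affinity and free Osh6. Transport is then roughly T = B × e, where e is efficiency at that location.

The ratio of mutant to control transport gives the effect of location only if B is matched. Truncation may lower f, because Ist2[1–877] can mislocalize and apparently aggregate. A substitute plasma membrane anchor rescues it, suggesting that the disordered tail needs both ends attached. Blots cannot establish f, since clumped protein may sediment with membranes.

The design must therefore preserve B while changing location. Another plasma membrane anchor would restore tethering, so pilot an untested alternative: graft residues 704–761 onto a well-behaved ER protein, with a 23- or 40-residue spacer on the ER side.

Aggregation is inferred from microscopy, and results vary between laboratories. Before fractionating, image each construct for a nuclear ring and stray puncta, and check recruitment against a binding-site mutant.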